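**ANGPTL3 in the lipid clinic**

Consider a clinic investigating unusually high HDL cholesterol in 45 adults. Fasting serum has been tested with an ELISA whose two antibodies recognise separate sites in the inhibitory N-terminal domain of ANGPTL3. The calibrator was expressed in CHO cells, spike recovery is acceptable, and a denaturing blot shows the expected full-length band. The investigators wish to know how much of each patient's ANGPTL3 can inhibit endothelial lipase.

Detecting the inhibitory domain does not establish activity, because the protein must also be trimeric. Cultured cells secrete mostly trimers, whereas full-length monomer appears to predominate in serum. A two-epitope ELISA counts both and can be expected to overstate trimers more than twofold. Denaturing blots destroy the distinction, and spike recovery shows only that added trimer is detected.

The remedy is to use one monoclonal on both sides of the sandwich. A captured monomer has no free epitope, while a captured trimer does.

1. Choose an N-terminal clone, since this domain remains trimeric and active after cleavage. Biotinylate one portion for capture and label another for detection.
2. Calibrate with wild-type protein whose trimer content has been checked by blue native PAGE or mass photometry. For intact trimers, nM equals ng/mL divided by 190.
3. Fractionate pooled serum on Superdex 200, measuring trimers, total ANGPTL3 and ANGPTL3/8. Expect one early trimer peak, closely followed by ANGPTL3/8. The total assay should also show a larger, overlapping monomer peak.
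4. Fractionate serum spiked with wild type and, separately, with the trimerisation-defective mutant L124A. Wild type should enlarge the trimer peak. The mutant should enlarge the second total peak with little effect on trimer signal.
5. Identify the monomer by immunoprecipitation and blue native PAGE. Size markers mislead because serum monomer elutes early, probably bound to another protein.
6. Check purified ANGPTL3/8, which contains two ANGPTL3 chains. Correct for cross-reactivity or select another clone.
7. Assay the fasting samples and relate HDL to trimer concentration. Also report total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio in matching units.

The result includes any larger oligomers and is not a validated predictor of percentage inhibition in vivo. Monomer inactivity is inferred from mutants in vitro, and monomer predominance rests on limited sampling, so the ratio should be measured in each patient group.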